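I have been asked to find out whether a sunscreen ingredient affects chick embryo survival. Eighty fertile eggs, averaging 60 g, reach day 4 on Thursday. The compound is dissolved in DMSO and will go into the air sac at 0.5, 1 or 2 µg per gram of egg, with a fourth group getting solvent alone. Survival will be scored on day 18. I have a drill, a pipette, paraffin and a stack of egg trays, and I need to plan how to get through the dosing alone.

I should seal each egg and lay it on its side within seconds of dosing, before I touch the next one. Injecting a full tray and then waxing it would be quicker, but even a few minutes blunt end up reportedly increases deaths. An embryo this young floats on top of the yolk, so in a standing egg it probably sits right under the concentrated DMSO. Tipping the egg moves it clear. Unequal waits could also masquerade as an effect of the sunscreen ingredient.

Until Thursday, the eggs will incubate horizontally at 37.5°C and 60% humidity, and I will find a bench rack that holds them that way. On the day, I will candle them, mark the air sacs, randomise the live ones and alternate treatments through the session.

Labels, molten paraffin and solutions must be ready first. Concentration is dose times egg mass divided by volume, so my top dose needs 2 µg/g × 60 g ÷ 20 µl = 6 µg/µl.

For each egg, I will disinfect the blunt end, drill over the air sac, place 20 µl on the inner membrane without piercing it, seal and lay it down. Writing comes afterwards. The eggs go back horizontally to random incubator positions, with no standing period, and get turned every six hours.

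The warning comes from bench experience, and neither its size nor its explanation is confirmed. I will therefore pilot solvent against uninjected eggs from a spare batch and candle them over the following days. If solvent losses run well above one in ten, I will examine time upright and membrane damage before reducing the volume.

Should survival look normal at every dose, I will measure the compound in tissue from a few embryos per group before reporting no effect, since it may have crossed the membrane poorly.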